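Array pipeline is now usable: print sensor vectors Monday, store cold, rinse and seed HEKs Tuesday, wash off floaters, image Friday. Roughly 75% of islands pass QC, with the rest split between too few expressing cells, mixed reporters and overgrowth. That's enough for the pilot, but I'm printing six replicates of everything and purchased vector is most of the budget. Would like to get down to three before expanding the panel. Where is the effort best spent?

I'd first try dropping both rinses. Dried vector seems to stay largely where it's printed, and rinsing may sweep it, or loosely attached HEKs, onto neighbouring islands. Seed directly, leave the dish still for 30 minutes at room temperature, then incubate in the same medium. This relies on a cell-repellent background and the gain is uncertain, so compare rinsed and unrinsed dishes from one print run.

Also check how much vector actually reaches the slide. Spots take nanolitres while source wells take microlitres, so halving replicates may save almost nothing. Smaller loading volumes, single-use aliquots and more slides per print run probably save more.

Three replicates is marginal for now. With independent failures at a 75% pass rate, you'd get at least two good islands for 84% of sensors, versus 95% with four replicates. Three needs a pass rate near 90%, which gives 97%.

To get there, map failures by sensor, position and print order, then work through what remains:

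1. Overgrowth is cheap to fix. Try half and three quarters of the current seeding density, and image on Thursday as well as Friday.
2. Mixing that follows print order calls for more pin washing. Mixing between neighbours points to liquid handling or overgrowth.
3. Low expression confined to certain sensors means concentrating or replacing those stocks. If it's everywhere, try printing on the day of seeding, keeping dishes on ice rather than frozen.

Test these on a cheap two-colour checkerboard with empty islands and use four scattered replicates meanwhile, keeping six for weak vectors. Once two consecutive runs reach 90%, you can drop to three.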